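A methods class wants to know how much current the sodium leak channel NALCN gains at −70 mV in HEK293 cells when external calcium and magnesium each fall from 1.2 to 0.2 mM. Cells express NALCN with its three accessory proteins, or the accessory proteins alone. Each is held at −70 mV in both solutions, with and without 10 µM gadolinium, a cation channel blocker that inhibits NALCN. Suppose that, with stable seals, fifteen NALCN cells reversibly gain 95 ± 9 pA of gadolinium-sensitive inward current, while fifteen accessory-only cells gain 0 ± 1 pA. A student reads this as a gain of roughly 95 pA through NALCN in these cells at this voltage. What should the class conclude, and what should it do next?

The 95 pA is a difference between two differences. The amplifier records total holding current, subtraction of the current in gadolinium leaves the blockable part, and subtraction between solutions gives its gain. For that number to misrepresent NALCN, something else would have to respond to both divalent removal and gadolinium, or the subtraction would have to miss part of the channel's current.

Seal leak is the first candidate, since lowering calcium and magnesium can loosen a seal and gadolinium can tighten it. Endogenous cation channels could behave similarly, because gadolinium is not selective. However, the seals were stable, and either source should also appear in the accessory-only cells, which gained 0 ± 1 pA. That comparison also disposes of an effect of the accessory proteins alone. Gradual deterioration of the NALCN cells would not reverse when the original solution returned.

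A voltage error could affect cells with a large conductance more than controls, so it needs separate thought. But changing each divalent by 1 mM in ordinary saline barely shifts the junction potential, and an extra 95 pA across a typical series resistance of 10 megohms costs about 1 mV. Neither would materially change the result.

Incomplete block could make the subtracted current differ somewhat from the full NALCN current. From general knowledge of this channel, however, 10 µM gadolinium blocks most of its current, and lowering competing divalents is unlikely to weaken that block. External divalents are also known to inhibit NALCN, so the direction is as expected.

Finally, the size of the gain depends on expression level, and it could reflect relief of pore block, altered gating or both. The student claims neither a mechanism nor a universal value, only a rough amount in these cells at this voltage.

The class can therefore be confident in the student's reading. Lowering both divalents from 1.2 to 0.2 mM adds roughly 95 pA of inward current through NALCN at −70 mV. They should write up the result alongside the accessory-only control, with no further experiment needed.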